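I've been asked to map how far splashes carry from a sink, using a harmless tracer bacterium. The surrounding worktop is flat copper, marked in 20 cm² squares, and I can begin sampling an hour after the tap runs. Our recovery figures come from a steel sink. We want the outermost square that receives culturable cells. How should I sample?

Those recovery figures describe one material, and I'd be using them to interpret negatives on another. A calibration silently keeps the properties of whatever it was made on. I remember that egg allergen assays can recover a smaller fraction from trace samples than from concentrated references, for reasons unknown, so the reference makes a contaminated cookie look acceptable.

My generous reference is steel. If copper gives up fewer living cells, the lightly splashed squares will read blank, and I'll draw the boundary too close to the tap.

The method matters enormously here. Contact film typically gives 100–1,000 times more colonies than swabs on copper, despite barely beating them on steel. Probably the injured cells can mend on gel but can't survive being rubbed off and vortexed. A square worth 200 contact colonies could give none by swab.

I'll map with hydrated Petrifilm. First I'll put equal tracer doses on copper and steel, wait an hour, and try both methods on separate squares. Even film can't find cells that copper has killed, so if its copper counts fall well below its steel counts, I'll cover the worktop with steel sheet for the mapping.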